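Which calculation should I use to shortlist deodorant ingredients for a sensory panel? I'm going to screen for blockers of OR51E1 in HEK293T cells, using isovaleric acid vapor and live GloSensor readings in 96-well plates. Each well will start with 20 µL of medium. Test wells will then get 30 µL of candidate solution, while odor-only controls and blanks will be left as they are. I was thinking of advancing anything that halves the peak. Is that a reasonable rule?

With that layout, the rule could reject the very ingredients you want. Your candidates end up in 50 µL, but your reference wells stay at 20 µL. In HEK293T GloSensor vapor assays, the smaller volume yields roughly a third as much peak signal, and you should plan on that basis for OR51E1. A compound that truly halved the response could still look brighter than your uninhibited control.

Bring all wells to a final 50 µL, using vehicle wherever there is no candidate. Making them all 20 µL would even things out, but would leave you much less signal to inhibit.

Start by loading the cells in CO2-independent medium containing 4% GloSensor reagent, for two hours at 37 °C. Make up candidates and vehicle in that same medium, with matched solvent. When you set the wells to 20 µL, add the 30 µL immediately, and do so for odor-only controls and blanks as well. Give each candidate some wells that will receive no odor.

Next, set a 7 mm cotton ball above each well's liquid and let everything settle for 20 minutes. Add 150 µL of 100 µM aqueous isovaleric acid to the cotton as a starting dose, then read at five-second intervals over an hour. Put forskolin on the cotton of a few extra wells. Having no vapor route, it produces a signal only when liquid is getting through, in which case you should fix the cotton and rerun.

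Subtract the matching no-odor trace from each stimulated trace, time point by time point, and find the peak. Then calculate:

Percent inhibition = 100 × (1 − peak with candidate / peak with vehicle).

Now your 50% cutoff compares like with like. Test the compounds that pass against directly added forskolin, again at a final 50 µL, to weed out general suppressors of the cells or reporter. Send those that halve the odor response and spare the forskolin response to the sensory panel.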